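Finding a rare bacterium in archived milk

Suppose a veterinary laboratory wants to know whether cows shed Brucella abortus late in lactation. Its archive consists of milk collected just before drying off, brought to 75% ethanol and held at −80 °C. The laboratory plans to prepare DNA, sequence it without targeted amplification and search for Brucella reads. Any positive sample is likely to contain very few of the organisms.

Most DNA in such milk is bovine, so a total extract may yield hardly any target reads. Host depletion addresses this by lysing animal cells and digesting the DNA they release. Although ethanol might be expected to expose the bacterial DNA as well, B. abortus remains detectable by sequencing after this storage and HostZERO treatment, at a few tens of cells per mL. How that performance compares with fresh milk or total extraction has not been directly established by sequencing.

The procedure requires appropriate containment until the material is inactivated. A volume representing 1 mL of milk is centrifuged at 16,000 × g, and the pellet is resuspended in 200 µL of PBS. The HostZERO instructions are then followed, using a precooled bead mill for 3 minutes at 50 Hz.

Target-free milk and kit blanks are sequenced alongside, since laboratories find in practice that kit DNA can resemble Pseudomonadaceae enrichment. An untreated portion preserves bacterial families and resistance genes that depletion may lose. Other scarce targets call for a spiked pilot, but for Brucella this archive should be depleted.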